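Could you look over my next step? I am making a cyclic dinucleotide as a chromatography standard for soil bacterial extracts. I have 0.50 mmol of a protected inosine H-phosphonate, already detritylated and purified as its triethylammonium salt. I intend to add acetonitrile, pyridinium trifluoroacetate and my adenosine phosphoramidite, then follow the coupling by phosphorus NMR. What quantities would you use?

Treat the salt with dichloroacetic acid and pyridine first, even though its trityl group is gone. Triethylammonium H-phosphonates can be barely soluble in acetonitrile, and neither extra pyridinium trifluoroacetate nor ethylthiotetrazole addresses that. The treatment can improve dissolution, and the pyridinium dichloroacetate left behind probably activates the amidite.

Provided your protecting groups tolerate the acid, dissolve the salt in 6 mL of dichloromethane. Add 90 µL of water and 6 mL of 6% dichloroacetic acid in dichloromethane. After 10 minutes of stirring, add 0.73 mL of pyridine. Evaporate, then co-evaporate three times with anhydrous acetonitrile, without any wash or column.

Make sure the residue dissolves in 1.25 mL of dry acetonitrile. Only then add 0.65 mmol of amidite in enough acetonitrile to reach 5 mL, with no activator. Stir for 10 minutes at room temperature, look for the phosphite triester near 140 ppm, and oxidize with 1.5 mmol of tert-butyl hydroperoxide for 30 minutes.

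Support for this practice is limited. If your untreated salt dissolves freely at 0.1 M, you can compare both routes on small portions.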